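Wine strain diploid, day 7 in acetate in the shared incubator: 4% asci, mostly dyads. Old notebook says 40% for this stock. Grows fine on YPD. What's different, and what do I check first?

Check the incubator temperature first. Shared incubators usually sit at 30 °C and can run warmer, and heat can cut sporulation and favor dyads while leaving growth normal. Leave a logging or min/max thermometer beside the culture overnight, and see whether the notebook's cultures were actually at room temperature.

Next I'd suspect pregrowth, acetate supply or aeration, since cells short of carbon often make only two spores. Compare the old recipe, density and vessel with yours. Less likely, you picked a poorly sporulating variant or a petite. Streak on YP glycerol today, because petites grow on YPD but cannot sporulate.

Restart from the oldest frozen stock with three colonies. Grow overnight in 1% yeast extract, 2% peptone and 1% potassium acetate, wash twice, and resuspend at an OD600 of about 1 in fresh 2% potassium acetate. Shake 5 mL in loosely capped 50 mL flasks, with one set at 23 to 25 °C and one in the shared incubator, and count on days 3 and 7.

Recovery only in the cool set points to temperature, recovery in both to your earlier medium or inoculum, and differences between colonies to the stock. If all stay low, try acetate agar at room temperature for two weeks, and check whether the old 40% included dyads.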